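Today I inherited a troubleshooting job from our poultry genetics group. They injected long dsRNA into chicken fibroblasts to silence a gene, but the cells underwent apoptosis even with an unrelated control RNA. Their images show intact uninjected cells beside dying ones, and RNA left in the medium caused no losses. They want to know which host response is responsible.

I know where the needle put the RNA, but I do not yet know where it was detected. Intact bystanders only make leakage unlikely. Survival in RNA-containing medium could conceal active signalling, too. In HeLa, the endosomal TRIF pathway hardly kills until PKR shuts down protein synthesis and the unstable caspase-8 inhibitor cFLIP runs out. A search confined to the cytosol would miss that partnership.

My priority is therefore to compare normal fibroblasts with cells lacking PKR, TRIF or both. I will watch each injected cell between 3 and 24 hours so that delayed death counts as information.

Next I will suppress endosomal acidification, starting with six hours of 20 µM chloroquine or 20 mM ammonium chloride in separate dishes. Protection with stress granules preserved would point towards endosomes.

I also need external RNA and selective PKR activation, singly and combined. Combined fractional survival below the two separate fractions multiplied together would suggest synergy.

Chicken cells may have different TLR3 and cFLIP levels, so this remains a hypothesis. I will delete TLR3 before naming it.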